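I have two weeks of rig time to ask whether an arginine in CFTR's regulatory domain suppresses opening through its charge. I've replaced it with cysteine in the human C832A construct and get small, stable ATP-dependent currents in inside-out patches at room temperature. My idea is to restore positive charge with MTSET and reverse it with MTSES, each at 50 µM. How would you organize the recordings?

Replace the mutant MTSES arm with recordings of C832A carrying its original arginine. Your chosen MTSES dose knocks down that construct's current strongly, with no recovery on washing, so a decrease would reveal little about your position. MTSET also acts on it, giving two to three times the current with or without kinase. An enduring threefold increase is consequently uninformative, whereas a responsive site can give something like ten- to twentyfold before PKA. Labs do not all agree on these background effects, so spend your first days checking both.

Then alternate parent and mutant patches. Allow three minutes or longer in 1 mM ATP, bring the MTSET response to completion, rinse in ATP and finish with 75 nM PKA. After removing leak, report modified current relative to baseline and relative to the kinase plateau. The baseline ratio has to be significantly higher in the mutant.

Approach charge through alanine, lysine and glutamate replacements, validating each. Interpret them cautiously, because even swapping arginine for lysine can release inhibition while conserving charge.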